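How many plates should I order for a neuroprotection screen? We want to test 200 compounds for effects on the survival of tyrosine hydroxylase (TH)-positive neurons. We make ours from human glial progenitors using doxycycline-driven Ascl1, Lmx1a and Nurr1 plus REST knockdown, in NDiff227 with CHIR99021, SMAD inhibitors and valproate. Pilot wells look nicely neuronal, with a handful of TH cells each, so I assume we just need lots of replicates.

Best answer: Fix your medium before sizing the screen, because you could have around ten times more TH neurons per well. Keep doxycycline and trophic factors, replace NDiff227 with B27/Neurobasal from day 3, and skip CHIR99021, SMAD inhibitors and valproate. CHIR99021 earns its place with fibroblasts, but in glial progenitors it reduces TH yield while cultures still look neuronal.

This is one lab's evidence, so pilot both recipes on separate cell batches. Then calculate replicates from the new TH counts and their well-to-well variation. Larger counts should reduce relative counting noise.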